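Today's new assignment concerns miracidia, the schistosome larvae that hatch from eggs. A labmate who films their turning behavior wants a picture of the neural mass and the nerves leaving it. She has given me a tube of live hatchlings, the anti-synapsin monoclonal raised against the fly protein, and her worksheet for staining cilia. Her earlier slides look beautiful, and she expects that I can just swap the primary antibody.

Good cilia tell me little about whether a preparation preserves neural epitopes. I need to check her worksheet for Proteinase K and strike it out. In cercariae, that enzyme weakens synapsin staining, probably by cutting the epitope, and even brief exposure often removes tubulin signal from nerves while sparing flame cells.

The detergent-only synapsin preparation also works in miracidia. I will give the hatchlings 2 hours in 4% formaldehyde, a rinse, and 20 minutes in 1% SDS in PBS. Once rinsed again, they get about 2 hours in PBS containing 0.3% Triton X-100, 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20. Primary goes on overnight at 4 °C, followed by more than 2 hours of washes and another cold night in secondary at 1:500.

Should the neural mass look dim, my next move is tyramide amplification, with the enzyme still left out. Support for this recipe comes from images rather than measurements. It is not established for adults, so if she asks for those, I will first test portions with and without digestion.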